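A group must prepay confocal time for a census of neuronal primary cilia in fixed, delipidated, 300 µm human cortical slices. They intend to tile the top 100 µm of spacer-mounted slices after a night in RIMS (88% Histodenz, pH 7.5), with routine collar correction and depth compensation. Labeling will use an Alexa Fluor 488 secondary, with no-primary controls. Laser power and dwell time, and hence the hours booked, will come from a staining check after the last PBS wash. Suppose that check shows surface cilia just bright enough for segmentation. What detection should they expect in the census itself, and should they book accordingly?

The settings will be chosen with the dye in PBS, but the census will image it after a night in roughly molar Histodenz. The pH of 7.5 is harmless to Alexa Fluor 488, and spacers prevent compression. Histodenz itself is more troubling, because each molecule carries three iodine atoms. At that concentration, an iodinated aromatic compound can plausibly quench an exposed dye or push it into dark states. The size of any loss cannot be read from the recipe, but brightness in PBS cannot be assumed to carry over.

Clearing will reduce scattering and aberration, which might seem to repay such a loss. That benefit mostly accrues at depth, however, and surface cilia have little overlying tissue to clear. Collar correction and depth compensation likewise aim to bring deep signal up to the surface level, so they would not fix a surface level that had itself fallen. No-primary controls reveal background and false detections, but say nothing about real cilia that drop below threshold.

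Since the check is only just adequate, even modest dimming would matter. They should expect a substantial risk of undercounting throughout the 100 µm, surface included, with short or weakly labeled cilia lost first. Extra laser power may recover some signal at the cost of bleaching, while longer dwell or averaging would consume hours they have not bought.

They should not prepay from the PBS settings. They should leave the checked slice in RIMS overnight, mount it as planned, and find the power and dwell that segment cilia comfortably at the surface and at 100 µm. If the original settings suffice, they can book the original hours. Otherwise, they should book from the slower settings, reducing the tiled area if the budget requires it.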